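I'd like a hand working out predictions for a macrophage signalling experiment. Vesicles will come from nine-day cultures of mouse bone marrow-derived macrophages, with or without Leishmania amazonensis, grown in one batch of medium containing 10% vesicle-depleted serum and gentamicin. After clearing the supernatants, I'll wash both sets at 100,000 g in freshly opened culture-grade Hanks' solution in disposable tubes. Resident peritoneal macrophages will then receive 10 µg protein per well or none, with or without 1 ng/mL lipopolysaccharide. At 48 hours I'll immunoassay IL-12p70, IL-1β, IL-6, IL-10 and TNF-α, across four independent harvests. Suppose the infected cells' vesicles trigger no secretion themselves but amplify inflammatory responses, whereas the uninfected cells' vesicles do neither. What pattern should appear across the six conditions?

An amplifier needs a response to act on, so the two vesicle types should differ only when lipopolysaccharide (LPS) is present. At 1 ng/mL, LPS is generally submaximal, leaving room for an increase.

Could endotoxin in the vesicles mimic this? Enough to add appreciably to 1 ng/mL LPS should also induce cytokines in the vesicle-only wells, which you are supposing stay silent. Both preparations also share one medium batch and a clean wash, so contamination is a poor explanation for an effect confined to one.

The three conditions without LPS (medium, uninfected-cell vesicles and infected-cell vesicles) should therefore all sit at baseline for all five cytokines. LPS alone should raise TNF-α, IL-6 and IL-10, with IL-1β and IL-12p70 probably remaining low. LPS plus uninfected-cell vesicles should match LPS alone. LPS plus infected-cell vesicles should exceed both, with more TNF-α, IL-6, IL-1β or IL-12p70, although these need not all rise equally, and anti-inflammatory IL-10 need not rise further at all.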